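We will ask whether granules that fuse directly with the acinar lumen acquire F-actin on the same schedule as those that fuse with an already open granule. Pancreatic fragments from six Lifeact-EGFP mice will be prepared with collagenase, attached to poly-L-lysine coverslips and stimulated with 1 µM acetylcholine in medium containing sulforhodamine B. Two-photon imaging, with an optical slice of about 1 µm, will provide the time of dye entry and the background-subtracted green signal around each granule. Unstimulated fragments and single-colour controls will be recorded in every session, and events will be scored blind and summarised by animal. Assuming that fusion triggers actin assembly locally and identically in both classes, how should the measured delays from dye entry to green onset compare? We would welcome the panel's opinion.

Extracellular sulforhodamine B enters a granule as soon as its fusion pore opens, while Lifeact-EGFP gathers rapidly on newly formed filaments. A secondary granule fills through its already open neighbour, and diffusion over that extra micrometre or two takes well under a second. Dye entry therefore marks fusion in both classes, and the thin optical slice allows adjacent granules to be scored separately.

Lifeact does not label every actin structure equally, which raises the question of whether green onset faithfully marks the coat. To distort this comparison, however, it would have to recognise one class of coat sooner than the other. These coats assemble identically by assumption and draw on the same cytoplasmic probe, so any labelling lag is shared. Steady fluorescence elsewhere is removed as background, and the single-colour controls account for bleed-through.

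The measured delays should be the same within experimental scatter. In both classes, green should appear a few seconds after that granule's own dye entry, with differences across the six animals centred near zero.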